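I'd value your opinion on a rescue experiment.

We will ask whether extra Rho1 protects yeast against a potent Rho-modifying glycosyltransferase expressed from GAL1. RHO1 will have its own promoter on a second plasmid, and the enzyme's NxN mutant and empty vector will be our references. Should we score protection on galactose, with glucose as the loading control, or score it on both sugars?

People often worry about two galactose-driven genes competing for activator, but your RHO1 has its own promoter. My concern is that both "repressed" and "inactive" are assumed to mean nothing happens. Suppression usually leaves a fraction, which strong production or a sensitive target can make important. Bacterial T7 promoters keep working under saturating repressor, and leak more the harder they are driven.

Here a trickle of enzyme could harm your loading control, while full induction could overwhelm any protection. You might discard a real rescue, or decide from a sick NxN strain that the damage isn't catalytic.

Score both. Such enzymes can inhibit on glucose, probably through leak, and even NxN can prevent growth on galactose, so equal failure there doesn't exclude catalysis. Spot fivefold dilutions from an OD600 of 1.0, using independent transformants with and without extra Rho1. Find the plate where, without extra Rho1, NxN grows and wild type is inhibited, checking glucose first. Measure protection on that plate.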